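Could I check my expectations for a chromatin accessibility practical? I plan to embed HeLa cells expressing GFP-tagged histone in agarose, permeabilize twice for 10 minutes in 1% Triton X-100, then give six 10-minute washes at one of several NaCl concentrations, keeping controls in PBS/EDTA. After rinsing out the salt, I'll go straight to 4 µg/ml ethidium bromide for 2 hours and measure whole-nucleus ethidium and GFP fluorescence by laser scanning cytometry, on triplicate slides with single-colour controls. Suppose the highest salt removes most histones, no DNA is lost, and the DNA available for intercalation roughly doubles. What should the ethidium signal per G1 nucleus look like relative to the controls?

I'll follow a nucleus through the steps. Triton opens its membranes and soluble material leaves, but nucleolar and other ribonucleoprotein-bound RNA largely stays. A control nucleus then sits in PBS/EDTA, keeping its histones and much of that RNA. A treated nucleus spends an hour in strong salt, which strips histones and also disrupts ribonucleoproteins, letting some RNA wash away. Both then meet ethidium without any RNase step.

That matters because ethidium also fluoresces in base-paired RNA, which is plentiful in HeLa nucleoli. How much would it take? If I call the control DNA signal 1, an RNA signal of 0.5 that washes out turns a true doubling into 2 divided by 1.5, or about 1.3-fold. An RNA signal of 1 would erase the rise. Even RNA that stays put compresses the ratio. These figures are illustrative, but nucleosomes suppress DNA staining in the controls, so RNA can contribute more than its mass suggests. Single-colour controls won't separate the two, since the dye is the same.

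I also wonder whether the histone-depleted DNA stays within the measured area. Its loops spread into a halo, and a tight contour would miss some fluorescence. That is manageable by integrating over the whole halo. The GFP should fall with extraction, so I wouldn't use it to define the contour.

I therefore expect the ethidium signal per G1 nucleus to rise by clearly less than twofold, and it could look nearly flat despite a large loss of GFP. It may even dip at intermediate salt if RNA leaves before the core histones do. To reveal the DNA effect, I would treat all slides after the salt rinse with DNase-free RNase A, at about 100 µg/ml for 30 to 60 minutes, then stain. A parallel set without RNase would show how much the RNA was hiding.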